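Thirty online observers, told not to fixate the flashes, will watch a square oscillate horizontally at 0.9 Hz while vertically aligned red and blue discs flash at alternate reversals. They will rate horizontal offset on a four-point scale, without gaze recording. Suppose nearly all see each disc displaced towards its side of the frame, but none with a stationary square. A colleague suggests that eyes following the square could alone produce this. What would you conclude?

Let's draw the square at its leftmost reversal. The disc flashed then sits towards the square's right side, and if our eyes have followed the square, it also falls to the right of gaze. So tracking predicts the observed direction, and our colleague has a fair point. The stationary square doesn't settle it, because it removes both frame motion and the reason to track.

Now we ask where this kind of position judgement comes from. It was worked out on trained observers holding fixation, and it quietly relies on retinal separation matching screen separation. Our online observers don't guarantee that, and 0.9 Hz is slow enough to follow reasonably well.

But different retinal positions are not automatically different perceived positions. We normally allow for our eye movements, so only the uncompensated part would appear as an offset. That error is greatest for flashes in darkness, without landmarks, or while the eye is moving quickly. Our observers have screen edges and usually a visible room, and the flashes come at reversals, when a tracking eye is slowest. Some error could remain, but to explain everything it would have to be clearly visible in nearly all thirty people, whose tracking will vary widely. Moving frames also shift the apparent position of flashes strongly during steady fixation, so we would need that mechanism to be absent here as well.

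We would conclude that the moving square produces an illusory offset, most likely because the discs are localised relative to the frame. Tracking may alter its size, but is unlikely to be the sole cause. We should report that gaze was unmeasured and that the ratings give no precise magnitude. To exclude tracking formally, we could show two squares moving in opposite phase and look for simultaneous opposite offsets, since the eyes cannot follow both.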